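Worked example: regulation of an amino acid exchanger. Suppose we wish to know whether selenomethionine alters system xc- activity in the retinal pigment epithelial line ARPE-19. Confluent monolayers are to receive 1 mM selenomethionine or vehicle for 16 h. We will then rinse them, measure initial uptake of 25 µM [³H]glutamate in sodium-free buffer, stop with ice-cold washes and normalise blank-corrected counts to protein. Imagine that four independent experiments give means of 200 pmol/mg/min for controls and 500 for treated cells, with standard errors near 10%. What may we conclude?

Sodium-free glutamate uptake became a standard measure of system xc- in cultured cells such as fibroblasts. It relies on the cells having a large internal glutamate pool to exchange, a membrane that retains label during washing, and little other sodium-independent glutamate transport. Confluent ARPE-19 cells fit this description well. They express the exchanger, and their other main glutamate carriers, the excitatory amino acid transporters, require sodium.

The first concern is nevertheless that label enters by another route. To account for the result, that route would have to gain 300 pmol/mg/min, or one and a half times the entire control uptake. Neutral amino acid carriers such as system L handle anionic glutamate poorly at physiological pH, and diffusion or channel-mediated entry should be small at 25 µM. A modest background is possible, but if it were unchanged by treatment, it would make the exchanger's fold increase an underestimate.

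A second concern is that selenomethionine loaded into the cells could drive uptake by exchange. That would be serious for a neutral amino acid tracer, which shares its carriers. Selenomethionine is not an appreciable substrate of system xc-, however, and the rinse removes it from the outside, so a direct effect of this size is unlikely.

The increase of 300 pmol/mg/min has a standard error of roughly 54, so it is well beyond the experimental scatter. The reasonable conclusion is that 1 mM selenomethionine for 16 h raises system xc- activity, measured as sodium-independent glutamate uptake, about 2.5-fold in ARPE-19 cells. Inhibition by unlabelled cystine or sulfasalazine would be expected to confirm the assignment. The data do not show whether transporter abundance, affinity or the internal substrate supply changed, which would require kinetic, expression and metabolite measurements.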